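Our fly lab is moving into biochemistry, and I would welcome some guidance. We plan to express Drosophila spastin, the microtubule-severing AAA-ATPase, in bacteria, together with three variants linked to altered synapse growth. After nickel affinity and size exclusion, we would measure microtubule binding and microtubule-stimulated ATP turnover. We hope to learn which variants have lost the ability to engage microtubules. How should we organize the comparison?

Build purification history into the design. In the yeast AAA-ATPase Drg1, ADP in the purification buffers changes mutant phenotypes even though the assay contains ATP. Apparent nonbinders can bind and respond, and normal basal rates can turn out elevated. This is not established for spastin, so treat it as an open variable and check it in your panel.

Split each of the four cell pellets. Process half without nucleotide and half with 1 mM ADP in all buffers. Include variants that seem healthy, since one unchanged protein cannot vouch for the rest.

Measure turnover with and without microtubules, in triplicate from at least two independent cultures. Follow binding and dissociation in 1 mM ATP to distinguish failed attachment from failed release. Score each variant against wild type from the same buffer series.

If spastin resembles Drg1, expect some verdicts to hold and others to switch. Report each with its purification condition, and say without qualification that a variant has lost microtubule engagement only when both of its preparations fail to bind.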